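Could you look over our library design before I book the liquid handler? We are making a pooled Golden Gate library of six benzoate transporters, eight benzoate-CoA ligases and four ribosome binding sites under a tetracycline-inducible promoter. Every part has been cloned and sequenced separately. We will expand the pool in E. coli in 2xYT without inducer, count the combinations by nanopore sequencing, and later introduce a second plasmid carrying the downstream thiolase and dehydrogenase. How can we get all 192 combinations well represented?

Move the thiolase and dehydrogenase into the destination backbone before you assemble the pool, so that every variant expresses them from the start.

As designed, your expansion could select against your best combinations. Uninduced promoters still make some protein, and the yeast extract in 2xYT can supply traces of benzoate derivatives. An effective transporter and ligase would turn these into thioesters that E. coli cannot use, gradually tying up its CoA. Weak or broken variants would take over, and deeper sequencing would not restore the missing ones. Your downstream enzymes make more readily hydrolyzed thioesters, letting CoA return. Even modest activity may cover this tiny flux, which can matter more than the added plasmid length.

After expansion, check the reads for deletions as well as part identity. Test several isolates for thioester formation, and check uptake by comparing their growth with transporter-free controls across benzoate concentrations, with and without inducer.

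The evidence is qualitative and the mechanism is inferred. To check it in your system, compare small pools made with each backbone on rich and defined media.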